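When does a signal belong to the part you care about? In rodent malaria parasites, candidate gene activators are tested by joining them to a DNA-binding protein, TetR. But TetR can turn on the reporter by itself, so an idle candidate can look active.

Or take delivery particles carrying a protein tagged for a light-producing assay. Particles with no tag also give light, possibly because their own proteins weakly activate the detection enzyme. A buffer blank misses this. In both cases, the accompanying material contributes something that an empty control can't show.

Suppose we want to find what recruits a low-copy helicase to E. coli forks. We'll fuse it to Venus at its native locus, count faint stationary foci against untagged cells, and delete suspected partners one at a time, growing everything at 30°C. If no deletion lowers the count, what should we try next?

Before trying double deletions, notice that our baseline also drops the passenger along with its vehicle, so anything the vehicle does will be scored as specific. Venus stands where TetR and the particles stood. We may be hunting a recruiter for binding we haven't demonstrated.

Venus alone, expressed from a low-copy gene's promoter, can produce seemingly fixed, fork-like spots in roughly 30% of cells, against under 1% without it. The reason is unknown and laboratories disagree, so we must check.

Next, then, express unfused Venus from the helicase's own transcription and translation signals. Only a reproducible excess over that strain suggests binding, and it should vanish in non-growing stationary-phase cells if it depends on replication. Find the detection limit with tagged replisome subunits of known copy number. Resume the deletions only if there's an excess to lose.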